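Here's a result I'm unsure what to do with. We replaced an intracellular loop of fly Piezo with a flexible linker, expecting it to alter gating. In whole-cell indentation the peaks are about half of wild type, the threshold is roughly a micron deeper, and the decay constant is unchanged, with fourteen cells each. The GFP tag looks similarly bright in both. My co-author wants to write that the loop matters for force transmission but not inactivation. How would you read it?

I'd read it as smaller poke responses with no detectable change in decay. Both of your co-author's claims go beyond that. On force transmission, halving the number of working channels could also deepen the apparent threshold: a smaller current needs more indentation to clear the noise.

- Fewer functional surface channels is the first explanation to exclude. Total GFP includes protein retained inside the cell, so compare surface biotinylation or live staining of an extracellular tag.
- Reduced mechanical sensitivity is plausible. Measure pressure-response curves to saturation in roughly ten patches each. A shifted midpoint would support your co-author, whereas the same midpoint with a smaller maximum favours fewer channels or lower conductance.
- Lower unitary conductance could also shrink the peaks, and single openings in those patches would test it.

The quickest check uses your existing data. Halve the wild-type traces and reapply the same absolute threshold criterion. If the threshold moves by about a micron, amplitude alone could explain the shift. A normal pressure midpoint would still leave room for a defect specific to poking, such as cytoskeletal coupling.

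On inactivation, poke decay can hide a PIEZO1 defect, probably because the cell relaxes under the probe and channels close as force fades. This may not hold in every preparation or for fly Piezo, so check in those same patches. Compare the current remaining after 500 ms of near-saturating suction, and how much a milder conditioning step reduces a test response. Call inactivation normal only if both match wild type.

For now, I'd write: "Replacing the loop reduced peak currents and increased the apparent indentation threshold, without detectably changing poke-evoked current decay at the voltage tested." Give the confidence interval for the difference in tau, raise force transmission as a possibility in the discussion, and leave the loop's role in inactivation open.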